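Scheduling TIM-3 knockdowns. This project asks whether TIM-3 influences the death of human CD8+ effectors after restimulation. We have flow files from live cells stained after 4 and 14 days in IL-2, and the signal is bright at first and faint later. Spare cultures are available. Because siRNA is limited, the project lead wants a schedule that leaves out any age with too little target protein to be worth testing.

1. Keep day 14 for now. Older effectors can store TIM-3 internally, so faint staining may conceal a rising total.
2. At both ages, surface-stain two aliquots per donor, then fix, permeabilize and block both. Restain only one with the same conjugate to include internal protein.
3. Subtract matched backgrounds and calculate late/early ratios separately for surface and total, because they can move oppositely.
4. Confirm totals by whole-cell immunoblot, since this flow assay needs validation.
5. Schedule by total protein, because siRNA also depletes the internal pool.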